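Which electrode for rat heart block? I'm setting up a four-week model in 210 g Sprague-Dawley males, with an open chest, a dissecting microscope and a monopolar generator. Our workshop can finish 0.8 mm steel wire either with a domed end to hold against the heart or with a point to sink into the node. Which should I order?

Best answer. Think about how each comes away after the burn. Metal surrounded by coagulating tissue gets stuck along its buried length, and tugging it loose can rip the surroundings. Your pointed version would do that to a heart wall, so you could get the ECG you wanted and still lose the rat to hemorrhage.

Order the dome, and have it polished. You don't need to enter the muscle for the block to last. Keep to 0.8 mm too, since a 2 mm end usually causes lethal aortic bleeding. Place it gently between the fat pad and aorta, with visible clearance from the vessel, and coagulate at 20 W for 5 seconds. Published experience is mixed, so check your first few rats for bleeding and follow their ECGs to four weeks before scaling up.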